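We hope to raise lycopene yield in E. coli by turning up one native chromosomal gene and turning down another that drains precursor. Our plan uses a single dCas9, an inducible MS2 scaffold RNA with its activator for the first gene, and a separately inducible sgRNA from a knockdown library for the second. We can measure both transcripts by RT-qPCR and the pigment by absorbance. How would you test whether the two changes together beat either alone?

I would change the library guide first. In E. coli plasmid reporters, a plain sgRNA strongly cuts scaffold-driven activation, even without a target. If that happens here, your combined strain will lose much of its upregulation, and you could wrongly reject a good gene pair.

Keep the library spacer, provided it binds downstream of the promoter, but attach the same MS2 scaffold as on your activating guide. In reporters, matching restores activation, and the downstream guide still represses despite recruiting the activator. Native genes remain an open question, and labs disagree in their results, so check directly.

Measure both transcripts with neither guide induced, each alone and both. Repeat in a control whose repression site is removed by silent changes. Inducing the repressing guide should not reduce the activated transcript in that control. With that guide uninduced, your full strain should not activate much less than the control. Confirm sufficient knockdown as well, because the scaffolded version may be weaker.

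Use matched scaffolds, and compare lycopene yields once the transcripts show that both guides are working.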